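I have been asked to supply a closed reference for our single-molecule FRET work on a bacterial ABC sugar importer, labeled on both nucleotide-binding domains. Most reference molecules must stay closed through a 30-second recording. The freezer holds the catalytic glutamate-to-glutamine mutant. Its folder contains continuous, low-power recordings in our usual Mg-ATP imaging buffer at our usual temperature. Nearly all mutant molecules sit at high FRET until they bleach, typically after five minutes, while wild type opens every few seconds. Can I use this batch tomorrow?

Those mutant traces run for minutes and end in bleaching, with hardly any reopening. That is a direct observation of persistence under the conditions I will use.

I would hesitate if all I had were a closed structure. A mutant that cannot hydrolyze ATP can still escape by reversing closure, sometimes as quickly as wild type completes its closed phase. Bovine MRP1 behaves that way. Without kinetic data, I would measure occupancy and dwell time for both the mutant and vanadate-treated wild type before choosing.

Here the mutant clearly outlasts wild type. Bleaching only shortens the observed dwell, so 300 seconds is a conservative closed lifetime. The fraction lasting through my recording should be at least exp(−30/300), or about 90%. That is enough, and I have no reason to develop a second trap.

Tomorrow I will thaw the mutant, preincubate it as before, and keep Mg-ATP in the chamber throughout imaging. I will note the fraction that never closes and use the high-FRET molecules as the reference.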